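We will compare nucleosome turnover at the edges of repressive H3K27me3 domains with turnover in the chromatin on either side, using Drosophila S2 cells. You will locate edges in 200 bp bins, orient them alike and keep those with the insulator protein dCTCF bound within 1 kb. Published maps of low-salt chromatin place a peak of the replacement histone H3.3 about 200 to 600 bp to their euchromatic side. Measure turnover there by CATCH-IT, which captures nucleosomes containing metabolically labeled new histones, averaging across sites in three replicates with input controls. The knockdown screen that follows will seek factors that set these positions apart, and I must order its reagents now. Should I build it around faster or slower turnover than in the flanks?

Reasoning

The H3.3 peak makes faster turnover tempting, so it is worth asking how much it says about rate. S2 cells divide about once a day, diluting H3.3 at roughly 0.03 per hour. If replacement installs H3.3, a nucleosome exchanged hourly would carry it about 97% of the time, and one exchanged every four hours about 89%. A twenty-minute pulse would label those same nucleosomes at about 28% and 8%. Nearly identical H3.3 levels can therefore conceal a more than threefold difference in CATCH-IT signal.

The extraction matters too. Low salt releases only a small, accessible fraction of chromatin, of the order of a tenth or less. A position that dissolves three times more readily can show a threefold peak with no extra exchange. Your window is a likely place for this, since dCTCF keeps nearby DNA exposed while holding adjacent nucleosomes in fixed positions.

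Then consider the flanks. The repressed side should exchange slowly, but the euchromatic side often contains active promoters and genes, where nucleosomes last only an hour or so. To form a true peak, your positions must beat that. dCTCF is not itself a remodeler, and nucleosomes parked beside it could plausibly retain H3.3 while exchanging less often than their transcribed neighbors.

Positional blur worries me less. An error of one 200 bp bin would soften a 400 bp feature without reversing it, and averaging even a hundred sites cuts independent noise about tenfold. Nucleosome depletion could halve the raw signal and mimic slow exchange, but your input controls should largely correct that.

I would build the screen around slower turnover, looking for knockdowns that raise exchange at these positions. I expect a local dip, clearest against the euchromatic flank and slight or absent against the repressed one. My confidence is only about 60 to 65%, because the H3.3 map leaves the direction open and the stabilization is my inference. As a safeguard, choose a readout that also registers decreases.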